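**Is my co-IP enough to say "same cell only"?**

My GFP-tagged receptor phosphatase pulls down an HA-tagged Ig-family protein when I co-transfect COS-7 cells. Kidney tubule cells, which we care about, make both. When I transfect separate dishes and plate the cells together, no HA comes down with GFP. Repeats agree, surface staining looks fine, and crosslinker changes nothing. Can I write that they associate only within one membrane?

**Best answer:** Not yet. Your phosphatase may capture a neighbour's Ig protein only when its own cell also expresses that protein. Repeats, staining and crosslinker cannot supply the missing copy.

Co-transfect phosphatase with a V5-tagged Ig protein, and plate those cells with your HA-only cells, alongside your original mix. Precipitate GFP and blot for HA, which only neighbours can contribute. HA per recovered GFP must exceed empty-vector-neighbour and combined-lysate controls, with nothing recovered without phosphatase.

Evidence for this behaviour is limited. If both mixes stay blank, write "undetected under these conditions".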